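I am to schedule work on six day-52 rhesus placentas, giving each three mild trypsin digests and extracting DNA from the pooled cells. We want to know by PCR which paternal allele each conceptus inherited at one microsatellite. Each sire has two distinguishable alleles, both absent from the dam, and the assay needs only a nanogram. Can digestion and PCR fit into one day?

Maternal blood is the obvious concern, but it cannot supply either paternal allele.

I pause longer over collecting only the cells that come loose first. When ease of recovery varies with type, the harvest misrepresents its source. Geneticists meet this when they drop sites unread in some genomes and lose much of the real variation with them. My harvest will probably be skewed too, since in these villi the first three digests give few, mixed cells, and most good trophoblasts emerge in rounds 4–8.

To mislead me, though, the cells left behind would have to differ in the property I am measuring. Early and late fetal cells descend from one zygote and carry the same inherited allele. A nanogram is only a couple of hundred cells' worth, and none needs to attach. I will keep the three digests, extract before lunch and run the PCR that afternoon.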